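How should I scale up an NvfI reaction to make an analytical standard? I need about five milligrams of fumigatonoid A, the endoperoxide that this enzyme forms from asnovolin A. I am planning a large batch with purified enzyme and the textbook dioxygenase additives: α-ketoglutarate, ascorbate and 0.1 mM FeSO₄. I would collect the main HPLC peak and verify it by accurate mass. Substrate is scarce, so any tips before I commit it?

Drop the FeSO₄. Your recipe gives a hemiacetal isomer that survives isolation and has exactly the formula of fumigatonoid A. It would pass your accurate mass check, and you would bottle the wrong standard. With no iron added, fumigatonoid A is the major product.

The enzyme does need metal, but what is already present is sufficient, provided you keep EDTA out of the purification and the reaction. Combine about 10 µM NvfI with 250 µM asnovolin A, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5. Incubate for 2.5 hours at 30 °C.

Try this on an analytical scale first, alongside one tube with 0.1 mM FeSO₄ and one with 1 mM EDTA. The first shows where the unwanted isomer elutes, and the second should show no turnover. If you can get authentic fungal metabolite, co-inject it. Then scale up by volume, keeping the mixture well aerated, collect the peak that dominates without added iron, and confirm it by NMR before labelling the vial.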